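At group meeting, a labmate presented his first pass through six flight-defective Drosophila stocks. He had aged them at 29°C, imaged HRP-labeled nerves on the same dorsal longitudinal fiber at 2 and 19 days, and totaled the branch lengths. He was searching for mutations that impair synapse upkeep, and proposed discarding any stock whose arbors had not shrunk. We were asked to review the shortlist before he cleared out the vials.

An arbor can grow while its synapses decay, and HRP will label it all the same. His rule could therefore discard most of the interesting stocks. Marker retention is a steadier guide than length, whose direction depends on the genetics.

He should restain both ages with Synapsin and dPak included, count boutons from HRP alone, and find the percentage exceeding each marker's young-control threshold. He should keep stocks whose percentages drop more than their own background's. This pattern rests on few animals, so a small pilot should come first.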